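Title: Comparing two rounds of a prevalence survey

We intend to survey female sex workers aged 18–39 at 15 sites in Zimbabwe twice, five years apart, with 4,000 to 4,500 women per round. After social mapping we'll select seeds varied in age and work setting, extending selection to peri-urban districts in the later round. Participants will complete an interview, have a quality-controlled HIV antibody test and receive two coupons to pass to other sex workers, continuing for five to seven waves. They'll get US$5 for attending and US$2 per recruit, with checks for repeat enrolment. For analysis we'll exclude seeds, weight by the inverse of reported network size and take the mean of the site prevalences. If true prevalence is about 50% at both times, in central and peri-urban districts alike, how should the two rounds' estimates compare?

Each site needs roughly 270 to 300 women. With two coupons each, one seed can yield at most 62 recruits in five waves or 254 in seven, so a handful of productive seeds can meet the target even with many coupons unused. The first question is whether such chains are long enough to lose the influence of the seeds, whose selection changes between rounds. Chains may stay partly within their starting districts, but the resulting bias is the shift in district share multiplied by the prevalence difference between districts. Even a 20-point shift in share with a 10-point prevalence gap would move the estimate by only two points, and here the gap is approximately zero. Clustering by age or work setting should be softened by varied seeds and five to seven waves.

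A second risk is that recruitment depletes the smaller sites. Sampling 300 women from a population of perhaps 1,000 weakens the assumption that inclusion is proportional to network size, so inverse weighting overcorrects slightly. If HIV-positive women had networks 20% larger, the weighting would correct about four to five points, and the overcorrection would be roughly one point. Much of that would recur in both rounds and cancel in the comparison.

Random error is likely to exceed either effect. Simple random sampling of about 4,250 women at 50% prevalence gives a standard error near 0.8 percentage points. A rough design effect of two to four raises this to 1.1–1.5 points per round, or about 1.5–2.2 points for the difference. Similar sample sizes across sites mean that averaging their prevalences costs little precision.

The two rounds should therefore both give estimates near 50%, typically within about two points of each other, with differences up to three or four points compatible with chance. Adding peri-urban seeds should produce no systematic rise or fall under the stated conditions.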